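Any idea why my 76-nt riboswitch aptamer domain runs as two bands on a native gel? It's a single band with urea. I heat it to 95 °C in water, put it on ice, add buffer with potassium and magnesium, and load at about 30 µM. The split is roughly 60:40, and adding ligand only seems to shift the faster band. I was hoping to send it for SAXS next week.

The slower band is most likely a dimer, with the faster one being your properly folded, binding-competent monomer. At 30 µM, hairpins can readily pair between molecules, especially when salt and magnesium go into concentrated RNA. The other good candidate is a misfolded monomer, trapped because the magnesium went in on ice.

To tell them apart, fold at 1, 3, 10 and 30 µM and load equal masses, with and without ligand. Run the gel cold, with magnesium in both gel and running buffer.

- If the slow band grows with concentration, it's a dimer. Heat and snap-cool at 1 to 3 µM, add buffer and salts while dilute, and only then concentrate gently, mixing between short spins.
- If the ratio stays put, it's probably a misfold. After snap-cooling, add buffer and potassium, warm to 37 °C, add magnesium to 2 to 5 mM and hold for 20 to 30 minutes. Alongside, try five minutes at 60 °C followed by slow cooling with ligand present. Keep magnesium out of the 95 °C step, as it promotes cleavage.
- If neither treatment helps, check the sequence for self-complementary loops or ends and competing pairings. Stabilising P1 or replacing a nonconserved loop often helps, though that would be tight for next week.

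Don't send the mixture, because SAXS averages over everything and a dimer scatters about twice as strongly per unit mass at low angle. Ask now whether the beamline offers SEC-SAXS, which is also your best fallback if some dimer persists. Otherwise, purify the monomer on a Superdex 75 or 200 and send roughly 0.5, 1 and 2 mg/mL, with the column buffer as your blank. Your 30 µM is only about 0.75 mg/mL, so hold a trial aliquot at the top concentration for a couple of days and rerun the gel to check that the slow band doesn't return.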